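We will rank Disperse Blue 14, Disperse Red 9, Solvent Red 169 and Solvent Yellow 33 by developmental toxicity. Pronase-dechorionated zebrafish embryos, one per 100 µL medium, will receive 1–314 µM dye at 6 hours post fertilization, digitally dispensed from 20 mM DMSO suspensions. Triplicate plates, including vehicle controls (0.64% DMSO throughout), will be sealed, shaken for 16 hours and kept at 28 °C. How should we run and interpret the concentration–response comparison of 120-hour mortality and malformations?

An embryo takes up mainly dissolved dye, and these hydrophobic dyes dissolve poorly in water, probably at low micromolar levels or below. The stocks are already suspensions, so delivery may be uneven, and dilution will precipitate more dye. Shaking disperses particles but cannot raise equilibrium solubility. Much of our range could therefore give nearly the same dissolved exposure, with a different ceiling for each dye. A nominal ranking could then make a potent but insoluble dye look safest.

We will first prepare fully dissolved stocks and extend the series below 1 µM. At 0.64% DMSO, even a 20 mM stock delivers only 128 µM, so we will drop the higher doses; 314 µM would require about 1.6%. In matched wells, we will check for crystals and measure dye by HPLC in centrifuged medium at dosing, 24 hours and 120 hours post fertilization.

We will score mortality and malformations blind, check that vehicle controls are healthy, and fit mortality and combined death or malformation against time-averaged measured concentration, accounting for plate. Wells containing precipitate will be reported separately, since particles can settle on dechorionated embryos.

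Dyes will be ranked by benchmark concentration or EC50 only where confidence intervals support an order. A plateau may simply mark saturation, and an inactive dye will be reported as having no effect up to the highest dissolved concentration measured, with its potency left unranked.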